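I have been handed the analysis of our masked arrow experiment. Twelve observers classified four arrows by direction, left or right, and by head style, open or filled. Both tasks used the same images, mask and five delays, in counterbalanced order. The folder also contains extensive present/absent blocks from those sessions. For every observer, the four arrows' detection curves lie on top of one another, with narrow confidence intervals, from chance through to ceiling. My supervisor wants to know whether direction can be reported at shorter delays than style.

What could make this comparison misleading? If the mask concealed open arrows more often than filled ones, an observer could answer "open" after seeing nothing and collect extra correct answers on style alone. Sharing images between tasks would offer no protection.

But that requires unequal detection, and these curves coincide for each observer, including at the middle delays where a difference would show. The guessing bonus is (c − 0.5)(b − a)/2, with a and b the probabilities of seeing each category and c the rate of guessing the first. With a equal to b, it is zero whatever answer someone favours. I can leave the stimuli alone and do the usual task comparison.

First, I will count correct responses and total trials for each observer, task and delay, pooling the four arrows. I will apply the lab's existing exclusion rules equally to both tasks.

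Second, I will plot accuracy against delay, to make sure that it rises steadily and that the tested range covers the threshold.

Third, I will fit a psychometric function to each observer's data in each task by binomial maximum likelihood. I will fix the lower asymptote at 50%, allow a small lapse rate, and check the fits against the plotted points.

Fourth, I will read off the delay giving 75% correct and subtract the direction threshold from the style threshold for each person.

Fifth, I will report the mean of those twelve differences with a paired 95% confidence interval, and show the individual values. An interval wholly above zero would support direction being reportable at shorter delays.

I will word the conclusion in terms of these arrows and this mask. Direction and style depend on different visual features, so a threshold difference would not by itself establish a general sequence of processing stages.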